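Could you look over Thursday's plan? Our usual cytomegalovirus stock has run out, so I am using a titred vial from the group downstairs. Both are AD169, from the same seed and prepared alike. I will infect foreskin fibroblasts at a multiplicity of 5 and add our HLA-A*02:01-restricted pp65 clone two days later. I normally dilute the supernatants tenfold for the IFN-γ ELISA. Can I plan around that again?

People usually borrow dilutions from earlier runs, which can fail when the strain changes. With TB40-BAC4, your design could give only background, even after IFN-γ pretreatment, probably because US11 can suppress presentation when pp65 is scarcer.

Your replacement is still AD169, however, so the abundant pp65 remains. Go ahead with tenfold dilution, flanked by threefold and thirtyfold. Include uninfected and peptide-loaded targets, and report (infected − uninfected) / (peptide-loaded − uninfected). Experience varies between labs, so compare that first value with your own records.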